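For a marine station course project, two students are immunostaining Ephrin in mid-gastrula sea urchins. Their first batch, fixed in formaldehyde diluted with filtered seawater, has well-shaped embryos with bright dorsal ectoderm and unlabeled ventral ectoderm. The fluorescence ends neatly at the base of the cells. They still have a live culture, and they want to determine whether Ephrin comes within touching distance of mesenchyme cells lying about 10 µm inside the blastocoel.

Fixing another batch for 20 minutes in cytoskeleton-stabilizing PEM fixative is the essential step.

Question 1. Why can the first batch not settle the matter?

Answer. Most Ephrin signal lies on cytonemes, actin-containing projections that extend up to 15 µm from the basal surface, enough to span this gap. They are only 0.1–0.2 µm wide and do not survive seawater formaldehyde, ordinary buffered formaldehyde or cold methanol. The cell bodies still stain and the embryo keeps its shape. The first batch thus identifies the expressing tissue, but its neat boundary says little about reach.

Question 2. How should the students prepare the next batch?

Answer. They should freshly mix 4% formaldehyde in PEM, which is 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8. The buffer probably protects projections by removing calcium and supporting the cytoskeleton as it is crosslinked. Because seawater calcium exhausts EGTA, they should concentrate the embryos and remove nearly all the liquid. They then add at least 20 volumes, allow 20 minutes of settling at room temperature, wash gently with PBS, block and stain.

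The advantage of PEM is known only qualitatively, and the amounts and temperature are borrowed from general practice. Before using antibody, they should compare phalloidin-stained spares fixed in seawater formaldehyde, PEM fixative, and PEM fixative with 0.2% Triton X-100. The best condition retains long projections and an intact blastocoel. Any mesenchyme marker must also tolerate it.

Question 3. What would make the new images convincing?

Answer. Confocal sections should show the ectoderm edge-on with at least 15 µm of blastocoel, using DIC to place the basal surface. Ephrin-positive threads should also label for actin, while ventral cytonemes should be Ephrin-negative. Live embryos expressing Lifeact-GFP or membrane GFP can confirm that the projections exist before fixation. Brightness should be compared only between samples fixed alike. Labeled threads reaching the mesenchyme would show that contact is possible, although they would not prove that Ephrin needs cytonemes to signal.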